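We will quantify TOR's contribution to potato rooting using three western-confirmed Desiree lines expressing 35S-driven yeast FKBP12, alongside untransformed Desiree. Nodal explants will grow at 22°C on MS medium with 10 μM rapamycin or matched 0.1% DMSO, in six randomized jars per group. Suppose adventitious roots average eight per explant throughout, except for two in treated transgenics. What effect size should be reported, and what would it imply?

Rapamycin inhibits TOR by forming a complex with FKBP12. Plant FKBP12 generally supports this poorly, so the yeast protein supplies sensitivity. General toxicity at 10 μM would also affect untransformed Desiree, yet those explants make eight roots with or without drug. Normal rooting in DMSO-treated transgenics likewise shows that the transgene alone has no effect.

We will report six fewer roots per explant, a 75% reduction, estimated as the genotype-by-treatment interaction with a 95% confidence interval, using jars as replicates and showing each line separately. Agreement across three lines argues against insertion effects. The result would imply that TOR activity is needed for most adventitious root formation under these conditions.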